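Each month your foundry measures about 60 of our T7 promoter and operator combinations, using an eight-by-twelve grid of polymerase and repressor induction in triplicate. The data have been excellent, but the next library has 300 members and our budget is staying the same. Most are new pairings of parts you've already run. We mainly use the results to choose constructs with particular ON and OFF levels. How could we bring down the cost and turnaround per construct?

The biggest saving is to stop running the full grid on every construct. It takes 288 wells each, which is far more than you need to choose by ON and OFF levels, especially when we already have data on most of the parts.

I'd suggest this instead:

- We first test a reduced design on your existing data. We would fit a model with one activation constant per promoter core, and a repression threshold, exponent and leak coefficient per repressor and operator arrangement. Fully repressed T7 output above background is roughly that coefficient times polymerase level divided by the activation constant, which lets us predict OFF for new pairings. A constant floor would make strong cores look too tight. We would then hide whole pairings and see, on a log scale, how well a few conditions recover their full grids, especially across polymerase levels, where transfer is less certain. This needs no new bench work.
- We screen all 300 at three polymerase levels, each with zero and full repressor induction. One level should be subsaturating, to distinguish core strengths. In triplicate, that is 18 wells per construct, or 5,400 in total. If you already know your operating polymerase level, two conditions may be enough.
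- We run full grids on about ten constructs, chosen to cover new parts and the extremes of strength, with shared references and blanks on every plate.
- We then run full grids on about twenty finalists, or simply confirm them at your intended settings.

That comes to about 14,000 wells before controls, compared with about 17,000 in a current month. Cloning, sequence verification and culture setup still scale with construct number, so the price won't fall as far as the well count, and we would need to confirm the quote and schedule.

If the 300 aren't built yet and the model predicts hidden pairings well, you could save more by building only the likely hits and those with new parts. I'd still measure anything you plan to use, particularly its OFF level and its output without polymerase, because operator position can change leak and new junctions can create host promoters. For libraries in the thousands, pooled sorting and sequencing becomes attractive, though it resolves low OFF levels less well.

To get started, send us the library list, your target ON and OFF ranges, and how much error you can tolerate.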